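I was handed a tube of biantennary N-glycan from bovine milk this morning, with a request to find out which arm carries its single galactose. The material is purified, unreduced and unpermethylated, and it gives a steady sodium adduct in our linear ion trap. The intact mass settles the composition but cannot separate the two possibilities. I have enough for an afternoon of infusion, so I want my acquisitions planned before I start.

I need the branching mannose at the reducing end, holding only the longer arm. I will cleave off the core GlcNAc residues to make a C ion, remove the shorter arm, and fragment the product to measure its 60, 90 and 120 Da losses.

I must write that order down, since it determines my reference. If the galactose is on the 6-arm, I will have just removed the 3-arm, and should expect roughly 4:6:1 instead of the usual 5:3.5:1. A pure 6-arm isomer would therefore have 90 as its tallest loss. Reading that as 1→3, or as contamination, would be my mistake. For the 3-arm, I need 90 to beat both other losses at least fivefold.

I will save half the sample for the opposite order, with the core coming off last. A longer 6-arm should then return to about 5:3.5:1.

The evidence behind these numbers is narrow, so a known isomer goes through both routes first. Even with good agreement, I cannot exclude a minor second isomer.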